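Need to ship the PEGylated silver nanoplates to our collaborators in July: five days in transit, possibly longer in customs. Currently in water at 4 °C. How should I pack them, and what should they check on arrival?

Send them as a liquid at 2 to 8 °C, in the dark and protected from freezing. Heat, oxygen and light round off the corners, while freezing can aggregate them irreversibly.

Keep them in water, since chloride encourages etching. Split the batch among several nearly full screw-cap polypropylene tubes, flush with nitrogen or argon if available, wrap in foil and double-bag with absorbent. Avoid rubber closures, which can release sulfur. Use a shipper rated for at least a week with 5 °C phase-change packs and a temperature logger, or a courier that refrigerates during customs holds. Dispatch on a Monday with the safety data sheet and customs description agreed beforehand.

Record a UV-visible spectrum just before packing and send it with the dilution and path length. Keep one aliquot refrigerated and another at about 35 °C for comparison. Running that warm test now will show how much a delay matters.

On arrival, they should refrigerate the tubes, read the logger, invert gently and repeat the spectrum. A main peak within roughly 10 nm and 10% of the original absorbance is a reasonable pass. A blue shift suggests rounding or etching, and growth near 400 to 420 nm suggests spheres. Broadening, a long-wavelength tail or persistent sediment indicates aggregation. If anything has changed, DLS will check for aggregates and TEM for shape.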